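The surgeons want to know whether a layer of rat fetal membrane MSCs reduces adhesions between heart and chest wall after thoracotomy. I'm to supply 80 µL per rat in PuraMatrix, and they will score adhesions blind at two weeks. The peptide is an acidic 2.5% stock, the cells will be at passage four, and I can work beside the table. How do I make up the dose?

I'm handling something that has to be liquid when it leaves the pipette and cohesive shortly afterwards. With any such material, I should ask whether a routine preparation step moves the setting forward. If it does, I may deliver pieces of a finished gel, which probably won't join up on a moving surface.

My habit of correcting everything to pH 7 is such a step. NaOH turns this peptide into dense clumps, and MSC death rises within minutes. I could recover viability by sonicating the clumps before adding cells, and a tilted slide would reassure me, but the heart sheds that material within an hour. The surgeons would score an uncovered surface and report that MSCs don't prevent adhesions.

The base stays on the shelf, then. In HBSS the mixture is at pH 4–5, these cells remain viable in it for an hour, and body fluids presumably neutralize it afterwards. I'll thin the untouched stock by sonication and make 29 µL up to 40 µL with concentrated sucrose, to about 10%. When the surgeon is ready, I'll gently combine that with a million cells in 40 µL HBSS, giving 0.9% peptide, and hand it over for dropwise spreading. We'll first check a few labeled coats an hour after closure.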